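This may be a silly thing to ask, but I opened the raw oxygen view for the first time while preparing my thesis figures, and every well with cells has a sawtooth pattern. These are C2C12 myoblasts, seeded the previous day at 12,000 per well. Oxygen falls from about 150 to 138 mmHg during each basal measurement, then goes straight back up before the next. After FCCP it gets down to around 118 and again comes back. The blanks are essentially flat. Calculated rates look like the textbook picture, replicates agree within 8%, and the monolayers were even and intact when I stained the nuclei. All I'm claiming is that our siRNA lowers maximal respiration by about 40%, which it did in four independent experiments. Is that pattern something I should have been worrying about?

No, that sawtooth is exactly what a healthy run looks like. The probe lowers to trap a tiny volume, the cells draw down its oxygen, and then it lifts and mixes fresh medium back in. Your OCR is calculated from those downward slopes.

A low of 118 mmHg after FCCP is nowhere near oxygen limitation, and the full recovery shows that mixing was adequate. With flat blanks, intact monolayers and four independent experiments, nothing here undermines your 40% reduction.

Carry on with the figures, using the four experiments as your n. If you haven't already, normalise to your nuclear counts, which answers the likely examiner's question of whether the siRNA simply left fewer cells.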